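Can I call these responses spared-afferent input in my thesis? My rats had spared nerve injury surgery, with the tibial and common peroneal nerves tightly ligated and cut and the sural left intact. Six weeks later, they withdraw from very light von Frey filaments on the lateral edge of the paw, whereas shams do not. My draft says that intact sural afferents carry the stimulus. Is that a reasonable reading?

A ligature does not always keep a cut nerve disconnected. After L5 spinal nerve ligation in rats, axons can slip past the knot in a translucent strand, conduct from the sciatic within two weeks and return to the paw in three to four. In that model, a six-week withdrawal could involve both regenerated and spared fibers. Thresholds cannot separate them, so you would need to check L5 conduction or re-cut the regrowth before naming one source.

What settles your case is the operation. You performed spared nerve injury, where regrowth from the cut branches ends in a neuroma without reinnervating its targets. The concern about the L5 bypass does not transfer, and the six-week interval alone is no reason to add root recordings or further surgery.

Your reading is reasonable, so go ahead with the ordinary comparison against shams. Keep the filament on a consistent spot in sural territory, and state which branches you cut and where you tested. Your sentence identifies the route from the skin, while leaving open whether the heightened sensitivity develops peripherally or centrally.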